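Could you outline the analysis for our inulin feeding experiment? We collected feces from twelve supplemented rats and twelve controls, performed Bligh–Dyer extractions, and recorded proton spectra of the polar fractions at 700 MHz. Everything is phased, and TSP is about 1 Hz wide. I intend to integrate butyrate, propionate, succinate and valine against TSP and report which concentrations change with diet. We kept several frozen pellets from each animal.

Before integrating, superimpose the spectra on one scale and enlarge 1–5 ppm. Bligh–Dyer extracts can carry a broad background there even with linewidths like yours. It adds area to every window, so a diet-related background could masquerade as a succinate or valine response. Normalizing will not cancel it.

If the valleys between peaks are flat and coincide, integrate as planned. Otherwise, proceed as follows.

1. Make fecal water from the spare pellets. Wash 3 kDa filters ten times to clear glycerol, then spin the samples for 30 minutes at 14,000 × g and 4 °C. Ideally, quantify every rat this way.
2. If that is impractical, filter a few matched aliquots per diet. Correct the existing spectra by subtracting a moving minimum spanning ±175 Hz, followed by the mean of the corrected spectrum's empty first sixteenth.
3. Adjust the span until the baselines resemble the filtrates, fix it for all rats, and integrate clear of water.
4. Believe differences that persist at neighboring spans and appear in the filtrates.

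Never pool the two preparations, because extraction lowers concentrations. Better baselines do not prove accuracy, so confirm headline values by standard addition.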